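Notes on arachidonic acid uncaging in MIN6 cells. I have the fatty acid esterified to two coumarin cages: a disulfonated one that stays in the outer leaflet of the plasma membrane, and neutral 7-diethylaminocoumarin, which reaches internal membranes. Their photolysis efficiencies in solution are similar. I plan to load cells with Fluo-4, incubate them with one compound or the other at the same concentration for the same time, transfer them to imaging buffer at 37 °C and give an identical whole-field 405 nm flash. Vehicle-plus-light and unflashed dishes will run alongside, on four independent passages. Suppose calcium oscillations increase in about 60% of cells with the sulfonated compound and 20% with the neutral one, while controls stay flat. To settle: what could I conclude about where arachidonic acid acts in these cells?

Your comparison tests location only if the two flashes release comparable amounts of arachidonic acid. Similar photolysis efficiencies match the fraction released, but the amount also depends on how much compound the cells hold at that moment. A doubly charged amphiphile disperses well in water, reaches only the outer leaflet and can wash off. The neutral ester can accumulate throughout the cell, but can also aggregate or stick to plastic and carrier protein. Equal incubations could easily give severalfold different loads, enough to turn 20% responders into 60% in a threshold response like calcium oscillation. Your controls would stay flat either way.

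If the neutral compound loads better, its weaker effect would strengthen the case for the plasma membrane, but you cannot assume that direction. Released arachidonic acid also flips across bilayers and moves between membranes, so the cage fixes only its starting point. That matters little for the earliest response, but considerably over minutes.

As planned, you could conclude that uncaging the sulfonated compound stimulates oscillations more effectively under these loading conditions, but not that arachidonic acid acts preferentially at the plasma membrane. Measure cell-associated coumarin after transfer to imaging buffer, using fluorescence calibrated for each compound's brightness in membranes, or extraction against standards. Then adjust the loading concentrations to match and run a short dose series. If the sulfonated compound still wins at equal or lower released amounts per cell, with a prompt onset, you have good evidence for a site at or near the plasma membrane.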